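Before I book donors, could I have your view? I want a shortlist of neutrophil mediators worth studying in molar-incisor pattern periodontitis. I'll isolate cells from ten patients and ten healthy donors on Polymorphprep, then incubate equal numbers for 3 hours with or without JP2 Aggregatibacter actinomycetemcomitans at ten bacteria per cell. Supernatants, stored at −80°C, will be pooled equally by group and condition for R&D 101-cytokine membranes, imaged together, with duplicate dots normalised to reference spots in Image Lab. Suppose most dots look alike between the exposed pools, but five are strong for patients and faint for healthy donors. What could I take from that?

You would have a reasonable shortlist of five mediators that appear more abundant in the patient pool after JP2 exposure.

I do wonder how faithfully dot intensity tracks concentration, since these membranes are only semi-quantitative. But you are comparing each analyte with itself, using the same antibodies on membranes imaged together and normalised to reference spots. A nonlinear response could distort the size of a difference, but it is very unlikely to turn equal concentrations into strong versus faint duplicates. Most other dots matching also argues against one membrane simply developing more strongly. That is enough for choosing candidates.

I would next look at those five on the unexposed membranes, to see whether each is already higher at baseline or differs only after bacterial challenge. A pool reflects the group average, so keep an aliquot from each donor for the follow-up ELISAs, which will give you concentrations and show how many patients share each increase. Go ahead and book your donors.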